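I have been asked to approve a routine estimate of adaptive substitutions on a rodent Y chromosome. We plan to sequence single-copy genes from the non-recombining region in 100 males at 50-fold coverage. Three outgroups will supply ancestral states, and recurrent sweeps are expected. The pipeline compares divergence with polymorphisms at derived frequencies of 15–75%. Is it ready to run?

The usual fear on a Y is confusing duplicated genes, but ours are single-copy.

I am less comfortable that we cut by position along a range and then generalise from the middle. If composition changes along that range, the middle gives a distorted picture. Dissected retinas have this problem: losing the sparsely populated rim makes the average cell density read high.

Our rim is everything above 75%. Where nothing recombines, sweeps pull slightly damaging mutations to fixation, and high-frequency variants show that relaxed constraint. Without them I would allow too few non-adaptive fixations and report too much adaptation. The evidence is from simulations of short sequences, so I need to check this chromosome.

Before approving, I will add a diagnosis. Let R be non-synonymous count/(synonymous count + 1), and W the class mean of copy number times variant count, with A and S marking non-synonymous and synonymous. With classes split at 15% and 75%, I need D1 = R(low) − R(middle), D2 = WA(middle) − WA(high), and D3 = 2WA(high) − WA(middle) − WS(high) × R(all).

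Clearly positive D1 with sweeps means counting everything unfixed from 15% upward. Near-zero D1, negative D2 and positive D3 indicate clonal interference, so 15–75% stays. Strongly negative D2 without positive D3 indicates background selection, whatever D1 shows, and I would consider asymptotic extrapolation.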